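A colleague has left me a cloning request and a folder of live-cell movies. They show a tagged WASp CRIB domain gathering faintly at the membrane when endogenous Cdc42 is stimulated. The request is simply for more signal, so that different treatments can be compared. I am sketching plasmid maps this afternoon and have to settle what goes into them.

Most people would paste a second CRIB beside the first. With WASp, though, that risks a membrane-bound probe before I stimulate, even with a feeble promoter. I will instead draw one CRIB fused to dimericTomato, plus a version with CRIBs flanking the fluorescent protein. Each should move better than our present probe while partly sparing the baseline. Because the warning rests on images of one construct, and the remedy is incomplete, I will view both in resting cells against the free tag and keep only those without a strong rim.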